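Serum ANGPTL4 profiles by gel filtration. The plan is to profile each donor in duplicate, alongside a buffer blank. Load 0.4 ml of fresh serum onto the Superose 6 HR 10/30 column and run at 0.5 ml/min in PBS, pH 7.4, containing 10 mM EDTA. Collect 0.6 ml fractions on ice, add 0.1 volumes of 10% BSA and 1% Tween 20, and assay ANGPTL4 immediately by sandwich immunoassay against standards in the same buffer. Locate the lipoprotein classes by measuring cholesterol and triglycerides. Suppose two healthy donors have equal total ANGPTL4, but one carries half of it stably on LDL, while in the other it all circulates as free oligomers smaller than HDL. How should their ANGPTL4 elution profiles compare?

Superose 6 separates by size, so ANGPTL4 attached to LDL travels with a particle roughly 20–25 nm across, well ahead of HDL and anything smaller. Since the association is stable, dilution on the column should not strip it off. The remaining questions are whether the carrier survives handling and whether the bound protein is detected.

Lipases in serum could in principle hydrolyse lipoprotein triglyceride and redistribute ANGPTL4. To erase the difference between donors, however, they would have to destroy or greatly remodel much of the LDL within roughly an hour or two. Lipoprotein lipase and hepatic lipase are mostly held on vessel walls, leaving little activity in serum from donors who have not received heparin. LDL also has a core made mainly of cholesteryl ester, so slight triglyceride hydrolysis would barely change its size. With fresh serum, chilled fractions and immediate assay, this effect should be negligible.

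LDL might also hide an antibody epitope, making the bound pool read low. The fractions receive about 0.1% Tween 20, which should help accessibility, and nothing given suggests masking. Partial masking would alter the relative peak areas without moving the peaks, and it would have to be nearly complete to conceal half of the ANGPTL4.

The profiles should therefore differ clearly. The first donor should show an early ANGPTL4 peak coinciding with LDL cholesterol, after the triglyceride-rich VLDL and before HDL, containing roughly half of the recovered signal. The remainder, assuming it is free, should elute later. The second donor should show essentially no ANGPTL4 at LDL, with all of it eluting after the HDL peak, possibly overlapping its trailing edge. Total areas should be similar, and the second donor's late peak should have about twice the area of the first donor's.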